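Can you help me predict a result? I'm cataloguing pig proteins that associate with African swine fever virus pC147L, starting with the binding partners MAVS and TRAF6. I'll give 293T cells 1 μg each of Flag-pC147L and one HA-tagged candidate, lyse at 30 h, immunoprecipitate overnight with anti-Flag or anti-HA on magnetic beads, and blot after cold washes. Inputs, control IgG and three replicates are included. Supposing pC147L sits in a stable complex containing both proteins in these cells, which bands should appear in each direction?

Each transfection contains Flag-pC147L and one HA-tagged pig protein. If they occupy the same stable complex, an antibody against either tag should bring down both, and an overnight cold incubation followed by ordinary washes should preserve the association.

One consideration is that 293T cells have their own MAVS and TRAF6, which can associate with each other. Human MAVS could therefore bridge pC147L to HA-TRAF6, or the reverse. This is plausible and would matter for a claim of direct contact, but a bridged protein still belongs in a catalogue of associated proteins and gives the same bands. Endogenous proteins could also compete for places in the complex, although at these plasmid doses the tagged versions will probably outnumber them considerably.

Detection is another consideration. pC147L should run at roughly 17 to 20 kDa, TRAF6 near 60 kDa and MAVS at roughly 60 to 75 kDa, so antibody light and heavy chains near 25 and 50 kDa could crowd the bands. They should usually be resolvable, and the IgG lanes will identify them. Directly conjugated detection antibodies would remove most of that background.

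The expected result is reciprocal recovery for both candidates. Anti-Flag precipitates should contain Flag-pC147L plus HA-MAVS in the MAVS transfection, and Flag-pC147L plus HA-TRAF6 in the TRAF6 transfection. Anti-HA precipitates should contain the respective HA protein plus Flag-pC147L. Inputs should show both transfected proteins, while control IgG should recover little or none of either. The two directions need not be equally intense. The third member may be present as the endogenous human protein, but it carries no tag and will be invisible on Flag and HA blots. This pattern supports listing both proteins as associated with pC147L, without establishing which one it contacts directly.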